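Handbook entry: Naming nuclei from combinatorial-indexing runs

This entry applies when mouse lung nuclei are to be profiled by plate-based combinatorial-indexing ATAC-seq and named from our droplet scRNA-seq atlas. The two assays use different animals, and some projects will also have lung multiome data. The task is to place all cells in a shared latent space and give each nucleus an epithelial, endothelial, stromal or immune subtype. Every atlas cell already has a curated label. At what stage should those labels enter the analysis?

Build the embedding without the labels, and use them afterward in a k-nearest-neighbor (kNN) classifier. Training with an added linear classifier loss on RNA labels looks like free information, but most deep-learning methods transfer labels no better for it, and GLUE does worse.

1. Set the label-loss weight to zero, unless you run scDML. That method improves substantially with supervision and should keep it. For nearly all others, unsupervised training plus kNN is better or not detectably worse on shared types.

2. Choose the integration to suit your data. With unpaired assays, take GLUE or bindSC, which are often among the most accurate. With good lung multiome data, take Bridge or GLUE's paired mode, which lead overall. Pairing does not remove the harm that the label loss does to GLUE.

3. Count the features in any paired ATAC cells. At roughly a thousand per cell or fewer, the paired methods can lose their advantage, although sparsity itself may not be the cause.

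4. Fit kNN with k = 30 to the embedded atlas cells and predict each nucleus. This uses the curated names without letting them reshape the space.

5. Watch for populations that the atlas lacks. GLUE, bindSC and Bridge all deal with them badly, and supervision makes about half of methods more confidently wrong about them. A preliminary scGCN run, with manual annotation of its diffuse, uncertain calls, might help.

6. Test any proposal to supervise on annotated ATAC nuclei, or on multiome with the pairing hidden. Run zero and a few nonzero weights over several seeds, keeping the kNN readout fixed so that only the loss differs. Score balanced accuracy, the mean recall across types, on held-out nuclei, ideally from separate mice.

7. Switch only when the gain exceeds seed-to-seed variation and you have checked for overconfidence on ATAC-only types. Without such a gain, leave the weight at zero.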